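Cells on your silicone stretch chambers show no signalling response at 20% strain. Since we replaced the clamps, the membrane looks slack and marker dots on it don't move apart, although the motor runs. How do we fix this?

The new clamps are most likely letting the membrane slip or mounting it slack, so the motor's travel never stretches it. If the dots don't separate, the cells aren't being strained, and the missing signal tells you nothing about their biology yet.

To find the fault, mount a spare chamber, draw a line on the silicone along each jaw edge, and film a few slow cycles with a ruler in view. If the lines pull away from the jaws, the membrane is slipping. Clean both surfaces with ethanol, dry them and tighten evenly. If it still creeps, add a thin rubber shim or fine waterproof abrasive paper, avoiding sharp edges that could start a tear.

If the lines stay put and the sag just lessens as the jaws separate, the new clamps sit too close together. Move the starting position outward until the membrane is flat, add about 2 to 5% prestretch, and make that your zero. Recalculate the travel from the new free length, so a 20 mm span needs 4 mm for 20%. If the jaws themselves barely move, tighten the coupling to the drive and check that the clamps aren't hitting a stop. Refitting the old clamps, if you have them, is the quickest fallback.

Before using cells, measure the central dot spacing at 5, 10 and 20% commanded strain, with medium in the chamber at 37°C. Dots 5 mm apart should reach 6 mm at a true 20%. The membrane often gets less than the commanded strain, so set the motor from this measurement, and recheck after a full-length run to catch gradual slipping. Replace any chamber that stays baggy when unmounted.

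Then repeat with an unstretched chamber and a chemical positive control, such as EGF if you read phospho-ERK, and confirm that the cells remain attached afterwards. Treat all runs since the clamp change as having unknown strain.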